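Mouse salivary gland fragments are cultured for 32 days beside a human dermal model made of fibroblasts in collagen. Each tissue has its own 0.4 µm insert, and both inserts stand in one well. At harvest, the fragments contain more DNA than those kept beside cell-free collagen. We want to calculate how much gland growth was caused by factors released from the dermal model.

The telling detail is that motile cells shared a floor with the recipient for over three weeks. That can be long enough for fibroblasts to appear in the other insert, although their route is unknown.

A DNA assay counts everything harvested. Let G be gland DNA, F be incoming fibroblast DNA and C be control DNA. The measured total is T = G + F, so the apparent gain is T − C = (G − C) + F. Ordinary subtraction gives the gland's gain only when F is zero.

We therefore need a separate measurement of F. Image each fragment before lifting it, retain its surface layer, and run human-specific qPCR against DNA standards, with dermal model and unexposed gland as controls. The gland's gain is then T − F − C.

Subtracting F cannot remove growth triggered by contact. Hence, report the share of human-positive wells, recalculate without them, and test filtered conditioned medium before crediting released factors.

Support for crossover is qualitative, and laboratories report conflicting outcomes. F may be zero in your cultures, so measure it.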